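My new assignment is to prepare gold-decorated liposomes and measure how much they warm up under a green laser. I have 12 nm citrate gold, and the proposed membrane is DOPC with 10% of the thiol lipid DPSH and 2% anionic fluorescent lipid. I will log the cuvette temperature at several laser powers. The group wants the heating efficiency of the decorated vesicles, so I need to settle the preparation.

Gold turns light into heat whether or not it sits on a vesicle, so a warming cuvette cannot tell me that I made the right material. With the proposed lipids, I would not have. Their negative surface repels citrate gold, leaving it unbound despite the thiols.

I therefore need positive vesicles before mixing. I will weigh out 25% cationic DOTAP, 63% DOPC, 10% DPSH and 2% fluorescent lipid, hydrate in 10 mM Tris and extrude at 100 nm. Then 100 µL of 3 mg/mL vesicles goes into 220 µL of gold (about 1 mM in atoms) for 2 h at 350 rpm and room temperature.

Before using the laser, I want light scattering to show a Z-average some 15–45 nm above bare vesicles, polydispersity near or under 0.2 and no peak from loose gold. I also want a plasmon red shift. I won't write "covalent" without a control lacking DPSH.

Temporary acidification is the alternative, but a positive product is acceptable for cuvette heating, so I will use DOTAP.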